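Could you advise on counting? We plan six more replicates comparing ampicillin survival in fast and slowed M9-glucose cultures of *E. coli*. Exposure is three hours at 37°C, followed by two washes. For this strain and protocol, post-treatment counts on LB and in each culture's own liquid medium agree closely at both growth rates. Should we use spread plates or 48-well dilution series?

Plating asks a survivor to cope with a new environment before it can be counted, and any such hurdle can hide real positives. Gels for wall-cutting enzymes have a similar weakness: an enzyme can cut without clearing a band, probably because the wall still holds together.

After ampicillin, LB can miss most survivors of fast growth and few of slow growth, inflating the difference. That requires a sizeable population that recovers in liquid but fails on agar. Your counts agree after treatment in both conditions, which rules this out.

Use the spread plates, since they are quicker. Plate tenfold dilutions and divide each count by its pretreatment value.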